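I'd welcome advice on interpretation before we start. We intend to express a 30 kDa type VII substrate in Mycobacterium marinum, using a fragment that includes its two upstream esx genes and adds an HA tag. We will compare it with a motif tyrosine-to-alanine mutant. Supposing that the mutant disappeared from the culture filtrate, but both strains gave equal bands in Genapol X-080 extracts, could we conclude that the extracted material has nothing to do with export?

That inference treats one altered residue as equivalent to removing the entire process. When an alteration leaves some capacity intact, an outcome can look independent of the very activity that produces it. People studying the secreted protein GDF15 face this: with its normal cleavage site mutated, certain cells still release a mature-sized form, possibly by cutting elsewhere.

Your motif mutant is like their supposedly uncuttable protein. By defining its extract band as nonspecific, you would throw out essentially all your wild-type signal without having shown that export had stopped. The Esx partners might provide targeting information themselves, though that is unproven.

You could conclude only that release into the medium needs the tyrosine. A motif mutation can give exactly your pattern even when deleting the esx pair clears both fractions. This rests on one substrate, but it makes the deletion your better first control. Take both esx genes out of the plasmid, leaving the promoter, ribosome-binding site and tagged substrate with its normal motif. Blot cells, filtrate, extract and pellet, probing also for a lysis marker and PE_PGRS surface proteins. Accept the control if those markers behave normally and the substrate is still made but appears in neither filtrate nor extract.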